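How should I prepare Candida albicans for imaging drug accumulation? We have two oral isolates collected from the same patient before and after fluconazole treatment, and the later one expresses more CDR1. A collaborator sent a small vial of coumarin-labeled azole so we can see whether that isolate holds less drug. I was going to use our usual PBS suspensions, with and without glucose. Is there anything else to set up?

Stain them while they grow in YPAD. PBS suits rhodamine 6G, but your probe can leave both isolates dark there, even with glucose, falsely suggesting resistance.

Grow a 1:50 dilution of overnight culture for two hours at 30 °C, add 1 µM probe to that broth, and wash about two hours later. Sample several times initially and compare before any late surge, because this active drug can boost its own uptake, probably by making membranes leaky. The evidence covers few strains, so require a labeled susceptible control every time.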